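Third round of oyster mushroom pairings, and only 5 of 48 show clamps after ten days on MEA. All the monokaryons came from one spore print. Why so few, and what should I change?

Oyster mushrooms have two mating loci, and both must differ, so only a quarter of sibling pairings should work. You'd expect about 12 of 48. My best bet for the further shortfall is an uneven mix of the four mating types, which is common when a few isolates are reused across pairings.

1. Check for skew by laying out your results as a grid. If the successes share one or two parents, you are probably short of certain types. Isolate about 20 more monokaryons, including slow germinators.
2. Rule out missed clamps. Subculture the junction of ten negatives onto fresh MEA and examine the new growth at 400x after five to seven days. If clamps appear, place future plugs 5 mm apart at 25°C and allow two weeks.
3. If an isolate never mates, try it against both members of a successful pair. Failure with both may just mean it is one of the other two types, so keep it.

For round four, use one successful pair as testers against everything. About half your isolates should mate with one or the other. Intercross the rest to find the second compatible pair, and you can then choose matches in advance.

If you just want dikaryons, use monokaryons from an unrelated strain of the same species, since nearly all those pairings should work.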